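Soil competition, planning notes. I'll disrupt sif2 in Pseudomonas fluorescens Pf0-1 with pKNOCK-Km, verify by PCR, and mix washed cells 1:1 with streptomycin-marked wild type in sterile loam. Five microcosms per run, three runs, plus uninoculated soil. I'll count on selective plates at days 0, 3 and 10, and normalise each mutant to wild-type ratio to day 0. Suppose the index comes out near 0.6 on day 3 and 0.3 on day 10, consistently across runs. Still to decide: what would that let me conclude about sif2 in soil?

I'm comparing strains that differ in their markers as well as in sif2, so I need to ask what normalising to day 0 removes. It cancels an uneven inoculum and any constant difference in recovery on the two antibiotics. It doesn't cancel a marker cost that accumulates in soil, and that would reproduce across runs.

How large would the cost need to be? An index of 0.3 is about 1.2 natural log units. If I allow roughly ten generations in sterile loam, I need a disadvantage of about 12% per generation. A kanamycin cassette in a single chromosomal insertion would more plausibly cost a few percent or less, giving an index of roughly 0.7 to 1. The reference is marked too, and any cost of streptomycin resistance would push the index upwards, hiding part of the mutant's defect. So the markers could shift the number, but they are unlikely to create the whole decline. Competing a neutrally kanamycin-marked strain against the same reference would measure that shift.

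I also have a single-crossover insertion, which can excise without selection and make revertants vanish from my kanamycin counts. But about 70% of the mutant lineage would need to lose it, far beyond what I expect from recombination in ten days, unless revertants had a strong advantage, which would itself imply that the insertion is harmful.

Finally, the insertion could affect downstream genes if sif2 is in an operon. Nothing here establishes that arrangement, but I'd want complementation before assigning the effect to the Sif2 protein itself.

I would conclude that disrupting the sif2 locus reduces competitive fitness in sterile loam, with the mutant to wild-type ratio falling about 40% by day 3 and 70% by day 10. That supports a modest contribution in this soil, without distinguishing slower growth from poorer survival or establishing a role in live soil.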